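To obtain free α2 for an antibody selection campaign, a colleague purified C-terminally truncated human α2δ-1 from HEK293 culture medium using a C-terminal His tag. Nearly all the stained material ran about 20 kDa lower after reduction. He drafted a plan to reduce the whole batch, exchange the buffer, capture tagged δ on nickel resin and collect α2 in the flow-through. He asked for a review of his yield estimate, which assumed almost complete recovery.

An estimate taken from that gel could promise far more free α2 than the batch can supply. This construct can shift as if δ had gone while staying mostly uncleaved. DTT cannot break the peptide backbone, so most α2 would follow the tag onto the resin.

He should test aliquots first. On an anti-His blot of reduced and unreduced protein, signal in the reduced main band means δ is still attached. The gel must retain the region near 25 kDa, where free tagged δ runs. A faint band there beside a strong large one suggests that little α2 is available.

He should also compare linear-mode MALDI-TOF masses of desalted samples with and without overnight treatment in 10 mM DTT at 4 °C. Cleaved protein should lose about 11 kDa plus glycans, whereas uncleaved protein barely changes. Disagreement with the blot warrants repeating under denaturing conditions.

These checks will not give a precise yield. However, if both tag and mass remain, he needs another source of α2 and should spare the batch.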